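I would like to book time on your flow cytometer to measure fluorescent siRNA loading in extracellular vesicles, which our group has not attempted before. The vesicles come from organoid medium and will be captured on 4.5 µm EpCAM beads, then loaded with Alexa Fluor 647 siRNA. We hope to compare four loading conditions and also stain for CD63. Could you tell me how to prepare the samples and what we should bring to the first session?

Those beads are easy to detect, so this should work well. I suggest loading in suspension, treating with RNase and then capturing, because siRNA can stick to beads, survive washing and RNase, and mimic loading. If you load on the beads, block them with 25 µg/mL poly(A) RNA for 5 minutes before adding siRNA. The benefit may vary with beads and dye, so bring blocked and unblocked mix-only controls.

Capture overnight at 4 °C with about 50,000 beads per sample. Wash, stain with CD63-PE for 30 to 60 minutes, wash twice and resuspend in 300 µL filtered PBS with 0.1% BSA.

Please bring your four conditions, chilled and dark, plus:

- Beads alone and unstained vesicles on beads.
- Single-colour and PE isotype controls.
- Vesicles mixed with siRNA without loading.
- Vesicle-free siRNA taken through each loading condition.
- Unconditioned medium, including matrix, processed identically.

Send me your preferred dates and allow two hours. We will compare median fluorescence on single beads, which reports bulk rather than per-vesicle loading.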